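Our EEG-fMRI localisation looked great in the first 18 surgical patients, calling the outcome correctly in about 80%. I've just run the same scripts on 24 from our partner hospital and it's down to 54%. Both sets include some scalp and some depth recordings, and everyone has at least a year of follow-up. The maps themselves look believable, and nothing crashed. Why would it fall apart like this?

My best bet is that the 80% was optimistic. If you chose thresholds, response models or the concordance rule while looking at those first 18 outcomes, the method was partly fitted to them. Chance alone could also do it: about 14 of 18 versus 13 of 24 is not a significant difference. Rerun the first set across the other settings you might reasonably have picked. If accuracy slides towards 60%, the original result was fragile.

Next comes case mix, since more extratemporal or MRI-negative patients, or a different share of scalp recordings, can change performance. Tabulate sensitivity, specificity and seizure freedom rate by site and recording type. If similar patients score similarly at both sites, narrow your claim to the group where it works. If the misses are mainly depth patients who did well despite a spared peak, see whether a weaker cluster was resected. Electrode artefact may demote the important activation, so such maps are better called indeterminate. This may not hold everywhere, so check it at both sites.

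Finally, the partner's inputs may differ in spike marking, outcome scoring or cavity drawing, or your scripts may hard-code your own TR and slice order. Believable maps don't exclude this. Compare the settings with their scanner protocol first, as it takes minutes, then inspect the overlays and have one blinded reader rescore several cases from each site. Apply any correction to everyone.

If nothing turns up, report 54% as the external validation, alongside the accuracy of simply predicting the commoner outcome. Avoid retuning on the 24, because any revised method will need fresh patients to test it.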